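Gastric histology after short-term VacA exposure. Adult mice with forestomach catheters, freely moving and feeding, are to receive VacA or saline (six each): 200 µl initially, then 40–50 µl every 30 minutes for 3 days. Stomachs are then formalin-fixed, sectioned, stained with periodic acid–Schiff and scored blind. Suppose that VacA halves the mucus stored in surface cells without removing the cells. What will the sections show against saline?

Your infusion volume is worth checking, because overfilling could cause reflux or distension injury. A mouse stomach holds roughly 400 to 500 µl, so the initial 200 µl is tolerable, and each later dose is about a tenth of capacity. Liquid empties substantially within 30 minutes, so accumulation would require a marked block to emptying. Mice also cannot vomit, and the saline group receives the same volumes. Overfilling is therefore unlikely to affect your comparison.

You might also wonder whether formalin processing loses the mucus. It does strip much of the secreted layer over the epithelium, but your effect concerns intracellular stores. These are retained well, and their neutral mucins stain strongly with periodic acid–Schiff.

You should therefore see a continuous surface epithelium in both groups, with clearly less magenta staining after VacA. Saline sections will show full, intensely stained apical mucus caps in the surface and pit cells, while VacA sections will show thinner, smaller or paler caps in cells that remain in place. That reads as mucus depletion without erosion. The stain is only semiquantitative, so the score need not fall by exactly half, but a loss of that size should be visible in matched regions.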